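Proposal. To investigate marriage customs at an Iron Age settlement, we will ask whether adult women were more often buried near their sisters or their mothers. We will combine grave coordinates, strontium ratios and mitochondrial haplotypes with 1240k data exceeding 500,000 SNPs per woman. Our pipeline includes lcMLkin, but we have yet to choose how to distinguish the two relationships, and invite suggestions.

Review. Your two categories match in sex, maternal lineage and average relatedness, which invites reliance on one remaining statistic. Any misclassification then goes unseen and counts twice, subtracting from one tally while adding to the other.

That statistic would be k0, the unshared fraction of the genome. lcMLkin can overestimate it, for unknown reasons, and file mothers and daughters as sisters, falsely favouring burial by siblinghood.

This can happen at your coverage and inside a convincing cluster, so make positional checks standard for every pair. Use GLIMPSE and ancIBD to find segments over 12 cM, which span nearly all the autosomes in mother and daughter but about three quarters in sisters. Add windowed mismatch rates, which stay near 75% of the unrelated baseline in the former and shift among 50%, 75% and 100% in the latter. Count only pairs on which both methods agree, and list the rest as unresolved.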